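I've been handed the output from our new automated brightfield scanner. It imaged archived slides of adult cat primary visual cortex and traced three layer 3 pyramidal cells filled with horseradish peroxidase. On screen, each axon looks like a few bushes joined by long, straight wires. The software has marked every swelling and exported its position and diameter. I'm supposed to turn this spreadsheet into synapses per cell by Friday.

First I must tag each swelling as belonging to a cluster or a linking segment. Nearly all cluster swellings are synaptic, but only about half the linking ones are. The others hold mitochondria without vesicles, which the scanner cannot tell, so its tally would nearly double the linking synapses. I'll use synapses ≈ cluster count + 0.55 × linking count. That factor rests on little material and probably shifts with the smallest swelling accepted, so I'll note the software's threshold and ask about checking some by serial electron microscopy.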